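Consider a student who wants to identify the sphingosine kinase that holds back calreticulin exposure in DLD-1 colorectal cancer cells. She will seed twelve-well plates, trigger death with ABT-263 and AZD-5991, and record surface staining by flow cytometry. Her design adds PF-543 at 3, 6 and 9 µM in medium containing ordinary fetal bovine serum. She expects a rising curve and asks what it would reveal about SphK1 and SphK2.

An inhibitor distinguishes enzymes only at a selective concentration. PF-543 inhibits SphK1 in the nanomolar range and both isoforms in the micromolar range, so her curve cannot establish that both must be blocked. Indeed, 100 nM enhances this response by approximately 40% in DLD-1 cells in delipidated serum, most likely by acting on SphK1 alone. The need for delipidation has not been settled.

After 24 hours of growth, she should rinse the cells and introduce 5% ordinary or delipidated serum from a common lot. The stimulus should be submaximal and similar in effect in both, starting at 0.25 µM ABT-263 plus 0.125 µM AZD-5991 in delipidated serum. Vehicle, 100 nM and 5 µM PF-543 are each applied for 20–24 hours, with and without stimulus. For each medium:

Enhancement = signal with stimulus and inhibitor ÷ signal with stimulus alone.

Ordinary serum is retained if it supports the nanomolar effect, and delipidated serum is adopted if it alone does. She should then silence each isoform and accept as the target the one whose depletion resembles PF-543 treatment and leaves little room for further enhancement.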